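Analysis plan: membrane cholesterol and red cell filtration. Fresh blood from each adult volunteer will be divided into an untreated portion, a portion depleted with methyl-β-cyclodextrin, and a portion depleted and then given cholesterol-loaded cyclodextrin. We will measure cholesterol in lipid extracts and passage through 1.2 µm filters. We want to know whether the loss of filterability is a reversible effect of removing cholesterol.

Filtration will be interpreted only after repletion has been checked by live imaging. Add-back can restore all the cholesterol while the cholesterol-enriched domains at the rim remain missing and filtration stays poor. The extract assay would pass those cells.

Each portion will be labelled in suspension with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C) and washed. After four minutes of attachment to poly-L-lysine and four of spreading in fresh medium, cells will be imaged immediately by confocal microscopy. We will count rim and central domains per visible face and calculate rim fraction as rim domains divided by all domains. Positions will be checked on unspread cells.

Repletion will count as complete only if content, domain counts and rim fraction all match the volunteer's untreated cells. No validated cutoff exists, so tolerances will be fixed beforehand from untreated replicates.

If only content and central domains recover, we will report that, without treating poor filtration as excluding cholesterol's involvement. The supporting evidence is limited, and a causal role for rim domains is unproven.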